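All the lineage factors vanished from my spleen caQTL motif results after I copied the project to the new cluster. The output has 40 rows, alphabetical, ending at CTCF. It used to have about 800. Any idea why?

It looks like truncation, most likely a motif file that was only partly copied. An alphabetical list ending at CTCF would lose EBF1, IRF, PAX5 and SPI1 simply because they sort later.

Count the motifs in the file your config actually points to, using `grep -c '^MOTIF'` for MEME format or `grep -c '^>'` for JASPAR, or count the files if there is one per motif. If you get 40, check your disk quota and recopy the whole project with `rsync -avc`, since other files may be incomplete too.

If all 800 or so are there, the job probably died early. Check its log and, on Slurm, `sacct` for time or memory limits. Delete the partial output before rerunning so the pipeline doesn't treat it as finished.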